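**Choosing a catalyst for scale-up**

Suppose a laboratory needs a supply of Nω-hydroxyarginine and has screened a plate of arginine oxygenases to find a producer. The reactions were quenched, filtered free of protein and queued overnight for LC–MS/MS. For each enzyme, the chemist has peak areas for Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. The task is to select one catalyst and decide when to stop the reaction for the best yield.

Such peaks reflect both catalysis and whatever happens in the queue. Dihydroxyarginine can shed a hydroxyl spontaneously, so an apparent Nω producer may simply make the dihydroxy compound. Stopping that reaction early would yield little of the target.

Before choosing, rerun the leading candidates and analyze their quenched filtrates at once, with an internal standard. Reinject the same filtrates after several hours, one day and one week at room temperature. If the Nω isomer climbs while dihydroxyarginine declines, breakdown contributes, and the overnight ranking is unreliable. The precedent is slim, so check each candidate.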